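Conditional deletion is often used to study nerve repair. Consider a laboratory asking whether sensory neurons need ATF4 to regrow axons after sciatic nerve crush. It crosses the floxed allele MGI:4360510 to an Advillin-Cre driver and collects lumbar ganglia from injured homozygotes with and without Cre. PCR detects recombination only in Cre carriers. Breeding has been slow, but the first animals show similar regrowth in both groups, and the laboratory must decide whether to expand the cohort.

An inserted loxP cassette is present in every cell and can inactivate a gene without recombination. MGI:4360510 is a reported case: the cassette disrupts the splice donor after exon 1, leaving Cre-negative homozygotes already deficient in ATF4. A larger cohort would probably just compare more nulls with nulls. The evidence rests on one colony and protein from one tissue, but presume the allele null until your stock proves otherwise.

Begin by sequencing the insertion junctions. Intercross heterozygotes without Cre, and look for fewer than 25% homozygotes at weaning, small eyes, low weight and early deaths. Most importantly, blot injured ganglia from homozygotes beside those from injured wild-type littermates. Resting tissue contains too little ATF4 to distinguish them. Confirm injury with an ATF4-independent marker.

After subtracting background and normalizing for loading, divide the homozygote signal by the wild-type signal. Values near one indicate preserved expression, intermediate values a hypomorph, and values near zero a null. Blank wild types call for troubleshooting.

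A null line remains useful as a whole-body knockout, but the neuronal question requires another validated allele or targeted knockdown.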